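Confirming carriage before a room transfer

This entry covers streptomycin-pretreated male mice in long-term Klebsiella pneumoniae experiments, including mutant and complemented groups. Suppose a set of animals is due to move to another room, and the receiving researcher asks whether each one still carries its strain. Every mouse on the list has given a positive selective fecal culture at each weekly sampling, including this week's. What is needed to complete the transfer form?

Fecal results become misleading when a negative culture is read as clearance or as failure of internal rescue. Derivatives of one K. pneumoniae strain can remain in the gut of such mice for two to three months after fecal detection stops, and those questions call for plating gut segments at necropsy. Here every animal is repeatedly positive and the only question is presence. There is no negative result to interpret, so fecal culture is sufficient.

1. Match each animal's identifier to its inoculation record and weekly cultures. The form makes a statement about an individual mouse, so each result must be traceable to that mouse.

2. If the form requires a sample from the day of transfer, place each mouse in its own clean container and collect a fresh pellet. Pellets taken from bedding may be old or belong to a cage mate.

3. Suspend the pellet in sterile saline, dilute it and spread it on the experiment's usual selective medium. For ampicillin-resistant strains, this can be LB agar with 100 µg/mL ampicillin. Using the same medium keeps the result comparable with the earlier ones.

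4. Plate some saline alone, and incubate all plates overnight at 37 °C. The saline plate checks that growth did not come from contaminated diluent.

5. Check representative colonies from the most recent culture with the routine strain identification test. Other gut organisms can sometimes grow on selective agar, and the form concerns the inoculated strain.

6. Enter the sampling dates, medium and identity result for each mouse. Repeated recovery of the strain from fresh feces is direct evidence that the animal carries it, and the dates show how current that evidence is.

7. Record each animal as "carriage confirmed by repeated fecal culture." Killing it for gut samples would add nothing to that answer and would end its use in the experiment. Sign the form and transfer the mice under the usual containment rules.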